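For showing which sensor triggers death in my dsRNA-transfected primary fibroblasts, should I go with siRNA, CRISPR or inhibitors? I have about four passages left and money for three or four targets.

I'd use CRISPR, electroporating Cas9 ribonucleoproteins and testing the pools without cloning. That fits within two or three passages and avoids siRNA's main weakness here, which is that dsRNA induces the very sensors you're knocking down.

Target PKR, TLR3, RNase L and MAVS. MAVS covers both RIG-I and MDA5, and RNase L covers the OAS family, though a hit in either needs a follow-up to name the sensor. Keep TLR3 even if dsRNA in the medium is harmless. Transfected RNA also reaches endosomes, and in HeLa that signal turns lethal once PKR depletes the caspase 8 inhibitor cFLIP. Fibroblasts may differ, so check with a PKR/TLR3 double knockout, using the same guides.

Use two or three synthetic guides per gene, starting around 20 pmol Cas9 and 60 pmol total guide per 200,000 cells, plus a control cutting AAVS1.

Freeze spare cells first. Allow seven to ten days after editing, aim for over 80% loss, and blot an interferon-treated aliquot so that inducible sensors are visible. Measure death over time at two or three dsRNA doses, alongside lipid alone. Confirm hits with separate guides, and combine PKR and RNase L guides if protection is still partial.

Choose siRNA if you lack an electroporator or the cells are already slowing, using two independent duplexes at about 10 nM and challenging after 72 hours. Inhibitors such as C16 aren't selective enough to identify the sensor, but ruxolitinib and zVAD are useful for testing interferon and caspase dependence.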